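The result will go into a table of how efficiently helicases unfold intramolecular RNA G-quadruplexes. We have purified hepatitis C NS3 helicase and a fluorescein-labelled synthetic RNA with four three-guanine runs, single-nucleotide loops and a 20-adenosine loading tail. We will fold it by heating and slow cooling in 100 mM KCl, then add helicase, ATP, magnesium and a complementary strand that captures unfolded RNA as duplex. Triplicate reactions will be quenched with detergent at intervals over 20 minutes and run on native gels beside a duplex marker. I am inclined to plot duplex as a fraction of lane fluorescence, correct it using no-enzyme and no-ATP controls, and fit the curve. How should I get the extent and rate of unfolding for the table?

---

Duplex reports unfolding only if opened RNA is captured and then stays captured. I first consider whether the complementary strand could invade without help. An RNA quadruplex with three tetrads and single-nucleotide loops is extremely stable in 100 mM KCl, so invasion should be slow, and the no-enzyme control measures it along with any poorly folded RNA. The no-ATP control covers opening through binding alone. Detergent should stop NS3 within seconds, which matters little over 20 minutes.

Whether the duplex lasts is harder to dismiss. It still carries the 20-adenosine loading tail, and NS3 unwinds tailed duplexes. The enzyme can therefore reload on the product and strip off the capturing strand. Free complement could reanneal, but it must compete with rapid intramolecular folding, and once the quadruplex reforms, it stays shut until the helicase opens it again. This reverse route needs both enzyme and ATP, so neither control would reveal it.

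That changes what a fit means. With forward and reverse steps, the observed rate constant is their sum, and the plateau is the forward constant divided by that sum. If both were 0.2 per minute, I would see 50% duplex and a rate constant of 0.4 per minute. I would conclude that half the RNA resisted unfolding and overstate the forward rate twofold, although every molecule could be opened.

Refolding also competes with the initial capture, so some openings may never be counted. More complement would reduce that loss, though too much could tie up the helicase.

So far I have assumed a single folded substrate. The table specifies intramolecular quadruplexes, yet nothing in heating and slowly cooling a guanine-rich RNA guarantees that each strand folds alone. Some may join into intermolecular quadruplexes, and a captured strand retains no sign of where it came from. If NS3 opens those assemblies more readily than the tight monomer, they could account for much or all of the duplex, even after control subtraction. Whether that happens here has to be read from the other bands.

I would take both numbers from disappearance of the monomer, normally the fastest band, measured against all the fluorescence in its lane. Run folded RNA alone and a lithium-annealed sample to help identify slower multimers, and plot those alongside monomer and duplex. Report the fraction of starting monomer lost and its fitted decay constant, noting that reversal makes these net, apparent values. Should the triplicates show no loss beyond the controls, the defensible entry is no detectable intramolecular unfolding, whatever the duplex yield.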